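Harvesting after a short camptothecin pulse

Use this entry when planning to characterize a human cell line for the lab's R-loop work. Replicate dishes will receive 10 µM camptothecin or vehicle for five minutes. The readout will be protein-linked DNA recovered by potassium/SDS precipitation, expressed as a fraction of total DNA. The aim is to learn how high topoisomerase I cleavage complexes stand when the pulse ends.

1. Confirm the readout. DRIP after this pulse needs 15 drug-free minutes, since immediate lysis obscures hybrid gains at some loci. This assay measures the cleavage complexes themselves, so that delay does not apply.
2. Prepare the SDS lysis solution beforehand, because complexes start reversing once the drug is removed.
3. At five minutes, aspirate and lyse immediately. SDS locks in the covalent complexes that recovery would erase.
4. Process vehicle dishes identically to establish background, then precipitate with potassium as usual.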